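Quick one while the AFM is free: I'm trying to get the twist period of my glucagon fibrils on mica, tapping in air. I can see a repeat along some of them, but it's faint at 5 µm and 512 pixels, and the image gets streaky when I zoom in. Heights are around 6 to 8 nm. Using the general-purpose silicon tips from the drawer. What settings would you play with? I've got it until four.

Fit a fresh tip and scan 1 µm at 512 pixels and 0.5 to 1 Hz. That gives 2 nm pixels instead of 10, and ordinary silicon tips should manage. Pick an isolated fibril and align the fast axis along it.

The streaks are probably poor tracking or the tip dragging material. Retune, start at 80 to 90% of free amplitude, and lower the setpoint until trace and retrace agree. Raise the integral gain until it rings, then back off. If fibrils move, reduce the drive amplitude and reset the setpoint. If streaks persist across fresh areas, rinse with ultrapure water and dry with nitrogen.

Save height images covering at least five repeats, using 2 µm at 1024 pixels if needed, and measure peak spacings after four.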